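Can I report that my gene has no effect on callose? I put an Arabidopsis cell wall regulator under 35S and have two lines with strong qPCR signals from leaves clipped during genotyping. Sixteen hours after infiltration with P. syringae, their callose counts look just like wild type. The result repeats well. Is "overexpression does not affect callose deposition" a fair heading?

Most people cite the genotyping qPCR and move on, but it cannot tell you whether the plants still differed at sixteen hours. Despite its constitutive label, 35S can give weaker, similar or stronger output in infiltrated leaves by then. Your wild type could also have switched on the native gene and drawn level in transcript.

Repeat the assay with both lines and wild type, taking an untreated baseline and buffer-infiltrated controls. At sixteen hours, halve each infiltrated leaf, stain one half for callose and freeze the other. Measure RNA and protein with assays that recognise both gene copies' products, using references you have confirmed infection leaves unchanged.

The deciding number is the infected transgenic level over the infected wild-type level. Also take infected transgenic over mock transgenic to learn what infection did to your lines. You can't borrow that value, since labs get conflicting answers and no one knows why.

If protein remains clearly elevated, your heading holds for that time point. Otherwise, you haven't yet shown what excess protein does.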